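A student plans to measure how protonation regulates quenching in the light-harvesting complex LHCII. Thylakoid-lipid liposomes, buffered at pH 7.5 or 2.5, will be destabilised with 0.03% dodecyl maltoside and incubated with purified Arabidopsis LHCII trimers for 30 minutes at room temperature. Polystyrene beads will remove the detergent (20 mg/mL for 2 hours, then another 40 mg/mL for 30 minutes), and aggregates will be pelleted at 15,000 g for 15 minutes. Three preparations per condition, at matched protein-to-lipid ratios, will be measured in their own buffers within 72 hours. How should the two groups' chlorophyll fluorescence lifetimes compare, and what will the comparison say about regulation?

I'll start with how much acid the protein sees. At pH 2.5, protons are about 3 mM, roughly a thousand times their concentration in an illuminated lumen at pH 5.5. They reach both faces of the complex, and the buffer replaces any that are consumed.

Protonating carboxylates takes well under a second, but slower chemistry follows. Acid removes magnesium from chlorophyll, making pheophytin. For exposed pigment at this pH, I'd roughly estimate minutes to tens of minutes. Even hundredfold protection by the protein only stretches that to hours or days, against three hours of preparation and up to 72 hours of storage. Protection should also weaken as the protein unfolds and its neoxanthin and violaxanthin epoxides rearrange.

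Could the detergent and beads strip pigments themselves? Dodecyl maltoside at 0.03% is about 0.6 mM and mild, so I expect little loss at pH 7.5. In acid, however, the beads can adsorb pigments already loosened by damage. The spin will then remove precipitated protein, undoing the matched protein-to-lipid ratios.

I therefore expect lifetimes of roughly 2–3 ns at pH 7.5, depending on packing. The acid samples will probably turn olive and give heterogeneous, drifting decays, likely shorter on average, though uncoupled pigments could add a 5–6 ns component. That difference would reflect damage and say essentially nothing about regulation. I'd reconstitute everything at pH 7.5, lower aliquots to about 5.5 just before measurement with an ionophore to equilibrate pH, and check for unchanged pigment composition and lifetime recovery on neutralisation.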